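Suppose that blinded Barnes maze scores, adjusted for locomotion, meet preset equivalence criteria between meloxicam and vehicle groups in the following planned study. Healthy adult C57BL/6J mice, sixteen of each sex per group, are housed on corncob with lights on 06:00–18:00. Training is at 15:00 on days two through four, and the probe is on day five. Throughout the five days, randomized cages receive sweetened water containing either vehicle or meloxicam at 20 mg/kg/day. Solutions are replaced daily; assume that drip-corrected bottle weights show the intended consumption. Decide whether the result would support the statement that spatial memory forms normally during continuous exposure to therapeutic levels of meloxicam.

Training at 15:00 falls nine hours into the light phase, and mice do most of their drinking in the dark. The bottle weights establish how much meloxicam is consumed each day, but not when it is consumed.

What could produce equivalent scores other than memory being unaffected by the drug? Scorer expectations and differences in movement are addressed by blinding and adjustment. Refusal of the water and leakage are excluded by the corrected weights, and daily replacement makes degradation unlikely. Noisy data would tend to prevent a finding of equivalence, provided the margins are sensible.

Low drug levels during learning, however, would give exactly this result. Mice clear meloxicam with a half-life of a few hours, much faster than people do. If the last substantial drinking occurs around dawn, concentrations could be well below their overnight peak by 15:00 and continue falling until evening. Every training session, and the first hours of consolidation after it, would then sit near the daily trough.

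Could the dose be high enough to cover that gap? It is generous, and sweetening may encourage some daytime sipping, so levels might remain therapeutic. But that is a possibility the study does not measure, and the word "continuous" depends on it. Nor do five days of dosing guarantee coverage, since a rapidly cleared drug accumulates little.

Had the treated mice performed worse, I would wonder whether overnight peaks had caused gastrointestinal discomfort or disturbed later consolidation. That outcome would not establish afternoon exposure either. The maze cannot reveal the concentration at which the animals learned.

The result would therefore support normal maze learning under this drinking-water regimen, but would not by itself support the statement about continuous therapeutic exposure. I would measure plasma meloxicam in identically housed and dosed satellite mice of both sexes at 15:00 and just before lights off, against a therapeutic threshold chosen beforehand. If levels stay above it, the statement is reasonable for this task. If they fall below it, use a delivery method that maintains daytime levels before running the maze.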